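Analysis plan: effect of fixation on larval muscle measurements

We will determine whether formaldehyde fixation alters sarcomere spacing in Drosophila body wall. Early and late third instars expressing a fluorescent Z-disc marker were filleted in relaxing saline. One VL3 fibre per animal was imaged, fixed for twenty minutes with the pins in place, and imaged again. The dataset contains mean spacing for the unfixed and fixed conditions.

Each spacing reflects both how the tissue was treated and how far the larva had grown, because sarcomeres lengthen with body size. Comparisons between differently sized groups of animals therefore require one muscle and a shared fibre-length window. In this design, each fibre supplies both readings only minutes apart, so growth cannot separate the conditions.

We will accordingly include larvae of every size, subtract each unfixed value from its fixed counterpart, and apply a paired t-test. The mean change and its 95% confidence interval will be reported without size adjustment.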